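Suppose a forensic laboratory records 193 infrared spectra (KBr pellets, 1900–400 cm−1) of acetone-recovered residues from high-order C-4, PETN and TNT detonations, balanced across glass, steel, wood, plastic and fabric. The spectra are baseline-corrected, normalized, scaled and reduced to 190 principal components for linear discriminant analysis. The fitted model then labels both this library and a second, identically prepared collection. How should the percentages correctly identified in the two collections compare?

The three explosives have different infrared bands, so some real discrimination is possible. However, high-order detonations leave little intact explosive, and much of the variation among spectra will come from debris, material extracted from the surfaces and noise. Could the model be fitting that variation instead?

That depends on how many variables it has relative to samples. After centring, 193 spectra span at most 192 dimensions, so keeping 190 components discards almost nothing. With three classes, there are just 193 − 3 = 190 degrees of freedom for estimating the within-class covariance, the bare minimum needed to invert it. The model has enough freedom to separate even randomly assigned labels almost perfectly. It will give great weight to directions in which the scatter within classes happens to be tiny, and those accidents will not recur in new spectra.

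Balancing the surfaces keeps any one material from standing in for an explosive, but it does not prevent this fitting of noise. Nor does identical preparation reproduce the noise. The laboratory should choose a much smaller number of components by cross-validation, holding out whole detonations and refitting the scaling and components within each fold, and then test once on the second collection.

As it stands, the model should identify essentially 100% of its own library but far fewer of the new spectra, possibly not much above the one in three expected by chance.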